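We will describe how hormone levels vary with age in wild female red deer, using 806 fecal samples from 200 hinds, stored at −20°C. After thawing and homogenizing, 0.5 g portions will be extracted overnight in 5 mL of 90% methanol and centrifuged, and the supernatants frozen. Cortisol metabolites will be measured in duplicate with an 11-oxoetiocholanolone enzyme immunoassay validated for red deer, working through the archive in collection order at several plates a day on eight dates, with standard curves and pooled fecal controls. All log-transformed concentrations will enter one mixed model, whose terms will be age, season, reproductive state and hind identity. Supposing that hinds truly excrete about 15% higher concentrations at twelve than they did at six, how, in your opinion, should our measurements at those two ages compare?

Consider what a cortisol metabolite experiences. Until freezing, and again during thawing, bacteria can alter it, but those waits should mostly add noise unless handling changed over the years. At −20°C it changes slowly, although a molecule from a six-year-old waits six years longer than one from the same hind at twelve. A loss of just 2% annually would create about a 13% difference within that hind, and assay validation alone doesn't establish such long stability.

Once in methanol it is fairly safe. It then competes for antibody under that day's temperature, timing and reagent dilutions. Because you work in collection order, a hind's younger samples meet the early assay days and her older samples the later ones. Day shifts of roughly 10–20% are plausible despite standard curves, as large as your effect, and eight dates give them little chance to cancel. Different-aged hinds assayed together will dilute the bias, but your model also draws on changes within hinds and has no assay-date term. Your pooled controls will reveal shifts without automatically correcting them.

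I therefore wouldn't count on measuring 15% more at twelve. You will get the true rise combined with any trend across batches: a 10% bias between the ages would give about 4% or 27%, and its direction can't be predicted. Randomize samples across plates and dates, include both in the model, and check the controls for drift. Add storage time too, since randomizing cannot remove that, and hinds of different ages sampled in the same year let you separate it from age.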